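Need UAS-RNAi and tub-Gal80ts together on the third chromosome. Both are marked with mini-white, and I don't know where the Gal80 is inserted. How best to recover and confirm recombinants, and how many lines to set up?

I'd set up about 30 single-male lines, chosen by eye colour and confirmed by PCR, and keep two or three positives. You don't need to map the Gal80 first.

Cross the two stocks and collect virgin RNAi/Gal80ts daughters, since recombination occurs only in females. Cross these to w; TM3/TM6B males, keeping a white mutant background throughout. Pick balanced sons with darker eyes than either insertion gives as a heterozygote. Compare young flies of the same age and sex, because pigment deepens with age. Cross each candidate to three or four balancer virgins, and once larvae appear, take the father for PCR. From positive vials, intercross siblings carrying the pigmented chromosome over TM6B.

Count the white-eyed sons while sorting. They are the reciprocal recombinants, so their frequency estimates that of the class you want. Distant insertions give up to 25% doubles, 10 cM gives about 5%, and 2 cM gives about 1%. If doubles are clearly darker, ten candidates is plenty. If one insertion already gives red eyes, you are picking blind, and a 95% chance of at least one hit takes about 30 males at 20 cM or 60 at 10 cM.

Run one PCR for Gal80 and one for the RNAi vector, avoiding the shared white sequences, with both parental stocks as controls. A balanced male positive for both must carry them on the same chromosome. Then cross each line to a driver that gives a known phenotype with your RNAi. Non-balancer progeny should be normal at 18°C and affected at 29°C. Include the original RNAi line at 18°C, since Gal4 is weaker in the cold anyway.

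If a few hundred sons include no white-eyed flies, the insertions are probably too close to be worth pursuing. Use a second-chromosome tub-Gal80ts instead, or put Gal80ts in the driver stock, which is also the better choice if you plan to test several RNAi lines.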